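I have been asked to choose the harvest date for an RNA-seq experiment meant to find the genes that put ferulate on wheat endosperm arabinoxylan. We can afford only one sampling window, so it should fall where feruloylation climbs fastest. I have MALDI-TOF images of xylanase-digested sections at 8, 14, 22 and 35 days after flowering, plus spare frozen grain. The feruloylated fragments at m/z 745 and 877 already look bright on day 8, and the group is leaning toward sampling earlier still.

These images arise when xylanase cuts the wall into fragments that keep their esters, and in young wheat those esters are largely acetyls. Acetylated fragments at 743 and 875 put M+2 isotopes, about a tenth of their height, on my targets. True ferulate signal can be under 1% of nonferuloylated signal, so day 8 may be bright with acetylation. I could end up sequencing the wrong week.

Before naming a date, I will reimage all four stages with GH11 xylanase plus a CE6 acetylxylan esterase, checked on a feruloylated standard to be sure it spares ferulate. Alkali would remove both esters. Adjacent sections will get xylanase alone to show which dates were affected.

I will raise the esterase dose on day 8 tissue until the 42 Da ladders disappear, and believe 745 and 877 only if they persist once 743 and 875 are gone. With equal internal standard on every section, I can then plot the feruloylated-to-nonferuloylated ratio as a relative index and put the sequencing window on its steepest rise.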